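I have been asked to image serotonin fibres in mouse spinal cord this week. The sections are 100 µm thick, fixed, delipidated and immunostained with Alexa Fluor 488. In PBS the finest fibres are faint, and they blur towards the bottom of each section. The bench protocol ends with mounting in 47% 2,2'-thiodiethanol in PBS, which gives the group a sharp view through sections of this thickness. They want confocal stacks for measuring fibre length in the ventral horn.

A fibre's brightness in these stacks comes from how much light its dye emits and how much escapes the tissue, and the mountant can affect both. I would worry about emission if the medium contained iohexol, as RIMS does, or a related iodinated contrast agent. Those dim xanthene dyes such as Alexa Fluor 488, increasingly so at higher concentrations. Our medium is just thiodiethanol in PBS, so there is no contrast agent to reduce, and it already reaches the required depth. I will mount as written and collect the stacks with consistent settings.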